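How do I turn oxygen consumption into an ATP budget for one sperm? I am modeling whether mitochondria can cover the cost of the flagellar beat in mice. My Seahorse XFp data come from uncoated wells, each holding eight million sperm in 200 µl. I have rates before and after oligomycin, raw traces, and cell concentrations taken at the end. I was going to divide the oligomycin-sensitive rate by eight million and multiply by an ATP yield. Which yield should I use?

Your rates come from oxygen loss inside a temporary 2 µl chamber beneath the probe. Swimming sperm are spread through all 200 µl, so only about 1% contribute. Dividing by eight million would understate ATP supply about 100-fold, which matters far more than your choice of yield.

Use each well's final concentration to calculate:

Oxygen use per sperm = oligomycin-sensitive rate / (sperm per µl × 2 µl).

At 40,000 sperm per µl, the denominator is 80,000. Then multiply by roughly five ATP per O₂ molecule, treating that yield as an approximation, and compare the result with your beating cost.

You need not repeat the experiment with attached cells. Eight million swimming sperm is a suitable load, because mixing replenishes oxygen between readings and basal rates stay steady for around 50 minutes. Confirm the rebound in your traces, and take the baseline from cycles three through six.

This calculation assumes even dispersion. If a similarly prepared well shows settling, your budget probably overstates what each sperm's mitochondria supply.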